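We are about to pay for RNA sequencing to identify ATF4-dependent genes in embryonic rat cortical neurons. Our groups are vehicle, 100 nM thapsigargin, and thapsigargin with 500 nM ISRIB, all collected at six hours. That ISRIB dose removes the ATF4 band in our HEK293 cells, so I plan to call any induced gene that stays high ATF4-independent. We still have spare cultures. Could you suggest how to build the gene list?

Confirm neuronal ATF4 loss before sequencing. Unlike HEK293 cells, these neurons can retain nearly all their ATF4 while ISRIB partly restores translation, so your rule could label true targets independent. Evidence is sparse and conflicting, so test your spare cultures. Measure nuclear ATF4 and homopropargylglycine labeling in MAP2-positive cells, adding a 2 µM GSK2606414 arm, since PERK inhibition should suppress ATF4. If ISRIB raises translation while ATF4 persists, describe the genes it changes as ISRIB-responsive, and use ATF4 knockdown to establish dependence.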